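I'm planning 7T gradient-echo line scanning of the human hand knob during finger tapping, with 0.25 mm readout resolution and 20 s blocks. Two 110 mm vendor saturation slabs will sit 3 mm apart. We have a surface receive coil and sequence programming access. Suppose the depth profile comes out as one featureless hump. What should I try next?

Best answer: You're cutting a very fine strip with very broad tools. A saturation band's transition zone scales roughly as its thickness divided by the pulse's time-bandwidth product, so tissue keeps contributing from well beneath a thick one. Your readout would sum that tissue around the knob's bend, making distinct layers look alike.

Vendor slabs can leave several times the width you typed. Image the line with phase encoding, starting at +4 mm and closing down, into overlap only while the centre stays bright enough. Some scanners give 7–9 mm immediately, and others need overlap for that. Forcing 4 mm sacrifices much of the line's signal.

For your small target, program two 15 mm SLR bands 3 mm apart (time-bandwidth product 19), plus two 120 mm outer bands with their soft edges set back. Use root flipping and a TR near 250 ms, and confirm a width near 4 mm.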